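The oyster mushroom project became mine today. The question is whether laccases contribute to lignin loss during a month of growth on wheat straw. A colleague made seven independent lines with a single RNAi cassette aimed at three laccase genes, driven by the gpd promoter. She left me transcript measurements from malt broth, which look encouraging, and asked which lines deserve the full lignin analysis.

Lignin loss happens in straw, so that is where my RNA must come from. Broth would suffice for a phenotype scored in broth. On another substrate the family is regulated differently, and a well-silenced laccase might return to normal or rise above it. Using gpd doesn't guarantee otherwise. I don't know whether this happens in Pleurotus, but small straw jars will tell me.

1. I'll sample wild type across the month and choose early and later harvests that catch all three genes switched on.
2. I'll grow every line, the parent and an empty-vector strain in triplicate jars for each harvest.
3. I'll assay each laccase separately, including untargeted ones, avoiding the cassette's fragments when placing primers.
4. After confirming near-100% efficiencies, I'll calculate 2^(−ΔΔCq), normalizing first to stable fungal references and then to the parent on straw of the same age.

Only lines with all three targets reduced in straw can test the whole trio. During the lignin run I'll repeat the qPCR, measure total laccase activity and require independent lines to agree.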